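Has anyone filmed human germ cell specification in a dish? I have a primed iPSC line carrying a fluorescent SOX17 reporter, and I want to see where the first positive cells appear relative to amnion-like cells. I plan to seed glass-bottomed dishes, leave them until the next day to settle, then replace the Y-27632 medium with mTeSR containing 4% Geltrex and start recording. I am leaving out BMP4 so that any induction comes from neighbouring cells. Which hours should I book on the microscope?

Book from about 24 to 72 hours after seeding, but change your preparation, or you will probably have no specification to film. Cells left to settle for a day before receiving matrix make epiblast-like cysts or amniotic tissue without germ cell-like cells. Cover them at about 2 hours and you get irregular, mixed cysts, in which amnion-like cells induce their neighbours. Nobody yet knows why the delay matters so much, though commitment seems to occur within the first two days.

Here is a workable timetable.

1. By 10:00, put 1% Geltrex on the dishes and leave them at 37°C for at least an hour. You do not need a gel bed.
2. At 11:00, seed a single-cell suspension at 30,000 cells/cm² in mTeSR with 10 µM Y-27632, and return the dishes to 37°C.
3. At 13:00, carefully swap in mTeSR with 4% (v/v) Geltrex, made up cold. Include 10 µM Y-27632, because the cells have only just been dissociated.
4. At 11:00 the next day, give fresh Geltrex medium without the inhibitor, and begin recording.
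5. Replace the medium, with its Geltrex, on each following day.

ISL1-positive amnion-like cells should already be present when filming starts, which you can verify in a fixed spare dish. Watch for SOX17 at around 36 hours and small clusters by day 3.

Your reporter will also light up endoderm, so finish by fixing and co-staining for TFAP2C, SOX17 and NANOG. Triple-positive cells should be a few percent of all cells. If you see mostly uniform cysts, check when the matrix went on and its concentration before anything else.

Two hours is a working choice from limited timing evidence. With a new reporter line, try 2, 12 and 24 hours and count markers on day 3 before paying for microscope time.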